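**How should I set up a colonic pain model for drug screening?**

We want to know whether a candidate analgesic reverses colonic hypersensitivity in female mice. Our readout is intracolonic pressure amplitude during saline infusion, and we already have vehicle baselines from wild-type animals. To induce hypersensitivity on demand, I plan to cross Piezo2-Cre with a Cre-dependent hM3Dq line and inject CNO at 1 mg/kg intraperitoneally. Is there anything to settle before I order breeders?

**Best answer:** Skip that cross. Your dose kills its females, and both far smaller doses and intrathecal delivery cause labored breathing. Instead, inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colon wall of Piezo2-Cre mice lacking the hM3Dq allele, confining the receptor to colonic afferents. After two months, record baselines, give 2 mg/kg CNO intraperitoneally, and retest within two hours while watching breathing. Include males as positive controls, because females may develop no hypersensitivity for your drug to reverse. The evidence comes from one laboratory, so pilot both sexes before screening.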